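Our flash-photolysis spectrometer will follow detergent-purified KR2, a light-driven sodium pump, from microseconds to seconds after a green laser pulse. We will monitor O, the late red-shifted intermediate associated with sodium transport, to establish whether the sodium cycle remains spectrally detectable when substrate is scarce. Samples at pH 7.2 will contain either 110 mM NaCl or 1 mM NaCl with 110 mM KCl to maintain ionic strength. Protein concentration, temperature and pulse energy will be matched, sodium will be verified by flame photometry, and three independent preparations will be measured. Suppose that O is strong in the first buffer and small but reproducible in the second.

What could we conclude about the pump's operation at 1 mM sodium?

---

A small O signal demonstrates a sodium cycle only if nothing else in the low-sodium sample produces similar absorbance. The green pulse can excite intermediates or bleach protein, and detergent can alter kinetics. With pulse energy matched and the same preparations used in both buffers, neither is a likely explanation for the contrast. The KCl could introduce sodium, but even 0.1% contamination on a molar basis adds only 0.11 mM, which flame photometry would register.

The buffer also supplies protons, and KR2 pumps protons when sodium is absent, including in KCl. At pH 7.2 their concentration is about 63 nM, so sodium outnumbers them nearly two million times at 110 mM, but only about 16,000 times at 1 mM. KR2 takes up protons with a rate constant thousands of times greater than that for sodium. The two routes could therefore carry comparable shares of turnover in the second buffer. The proton cycle can give weak, late red-shifted absorbance, and the retinal spectrum does not directly identify the transported ion.

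Potassium does more than maintain ionic strength, since it presents the uptake pathway with another alkali cation at a 110-fold excess over sodium. Wild-type KR2 strongly prefers sodium, but an interaction just one hundredth as effective would be competitive at this ratio. Potassium might therefore generate some O or alter its lifetime, though results on this differ between laboratories. This is less certain than proton competition, but the two buffers cannot exclude it. Three preparations would reproduce either background as faithfully as a real sodium signal.

The supported conclusion is that KR2 still photocycles and forms a little O-like material in this mixture. Some sodium cycling is plausible, but there is a substantial risk of misassigning the signal, and it establishes neither sodium transport nor its rate. Attributing it to a sodium cycle requires an excess over a matched KCl sample without added sodium, and persistence of that excess when a bulky cation such as N-methyl-D-glucamine replaces potassium.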